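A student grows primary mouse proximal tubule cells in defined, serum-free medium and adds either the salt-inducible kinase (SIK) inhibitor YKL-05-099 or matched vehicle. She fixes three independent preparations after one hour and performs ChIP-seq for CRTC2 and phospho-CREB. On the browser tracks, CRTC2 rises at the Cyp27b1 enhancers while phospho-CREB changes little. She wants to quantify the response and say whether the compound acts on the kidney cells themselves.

**Question 1. Can she interpret these data from the intracellular pathway alone?**

Yes. That reasoning can fail in a living animal, where YKL-05-099 may raise circulating parathyroid hormone (PTH). The extra PTH activates protein kinase A and can increase enhancer phospho-CREB severalfold, which is easily mistaken for a local drug effect. Reports of this hormone rise are mixed, so anyone dosing animals should check serum PTH over the first few hours.

Her cells, however, are growing in a dish with no parathyroid tissue. Nothing there can release a surge of PTH, so she needs neither a hormone time course nor receptor blockade.

**Question 2. How should she calculate the response?**

She should define the enhancer intervals once and count reads within them in every library. Next, she should normalize for sequencing depth and calculate, for each antibody, enhancer and preparation:

Fold change = normalized read density with drug / normalized read density with vehicle.

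She should then inspect the raw counts, because a nearly empty vehicle peak can turn a small gain into a large ratio. Finally, she should test the differences with a count-based model that pairs samples by preparation, and report all three ratios alongside their summary.

**Question 3. What can she conclude if the numbers agree with the tracks?**

She can conclude that the compound acts on the cultured kidney cells to recruit CRTC2 to these enhancers. SIKs normally phosphorylate CRTC2 and keep it in the cytoplasm. Inhibiting them frees CRTC2 without requiring more CREB phosphorylation, so her pattern is the expected one. She should describe it as consistent with SIK inhibition, since one compound cannot exclude a contribution from other kinases, and state the concentration and time to which her values apply.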